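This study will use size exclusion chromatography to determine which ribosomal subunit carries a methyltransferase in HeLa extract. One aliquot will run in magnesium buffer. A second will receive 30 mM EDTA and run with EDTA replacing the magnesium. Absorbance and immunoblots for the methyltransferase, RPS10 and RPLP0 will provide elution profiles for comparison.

Subunit positions will be defined by 18S and 28S rRNA in each run, because dissociated subunits elute slightly earlier and protein markers can mislead. In EDTA-treated HeLa lysate containing CHAPS and heparin, RPS10 is undetectable in the 40S peak and elutes late, while RPLP0 splits between the 60S and a pool lacking 28S rRNA.

We will retain all fractions, including late ones, blot them beside input, and verify RNA and protein integrity. Late methyltransferase elution will not exclude binding. Assignments will rest on rRNA, and markers that fail to follow it will be dropped.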